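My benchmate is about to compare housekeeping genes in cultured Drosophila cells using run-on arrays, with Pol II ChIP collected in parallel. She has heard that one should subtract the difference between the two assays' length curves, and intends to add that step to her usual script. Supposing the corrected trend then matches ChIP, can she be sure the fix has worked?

No, because the subtraction forces that match, including any ChIP bias. In budding yeast growing exponentially in YPD, macroarray run-on signal falls with ORF length more steeply than ChIP despite genomic DNA normalization. In fly cells, that is an open possibility.

She should plot both assays' uncorrected log2 z-scores against length within each probe design, leaving the data alone if they agree. The bias would appear as a steeper run-on decline. On seeing that, she should subtract the run-on lowess curve minus the ChIP curve from her run-on scores and report length-related conclusions both ways.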